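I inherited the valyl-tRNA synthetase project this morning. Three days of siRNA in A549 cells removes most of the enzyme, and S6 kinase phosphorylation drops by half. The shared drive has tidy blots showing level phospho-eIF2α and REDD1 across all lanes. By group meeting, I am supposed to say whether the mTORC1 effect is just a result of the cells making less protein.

I can't answer from these blots. Neither measures a rate, and after days of knockdown both could look normal with synthesis down around 70%. I need a two-hour [³⁵S]methionine/cysteine pulse on day three. I'll take acid-precipitable counts per cell, subtract a cycloheximide-blocked background, and divide by the similarly corrected non-targeting value.

If that ratio is low, I'll bracket it with cycloheximide for three days, refreshed daily, then repeat with lactimidomycin. A similar fall in phospho/total S6 kinase would mean translation could explain it. For now, my slide says, "Synthesis was not measured."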